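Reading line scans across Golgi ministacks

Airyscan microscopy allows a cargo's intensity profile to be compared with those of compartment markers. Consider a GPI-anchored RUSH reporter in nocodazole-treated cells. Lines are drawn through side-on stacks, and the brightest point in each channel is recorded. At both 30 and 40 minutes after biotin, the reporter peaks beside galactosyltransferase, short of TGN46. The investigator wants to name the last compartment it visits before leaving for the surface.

Answering "the trans cisterna" would mistake the peak of a blurred profile for the location of the molecules. RUSH release is effectively irreversible, so fresh cargo can enter the cis face while older cargo collects in the trans-Golgi network (TGN). Unresolved pools merge into an intermediate peak, much as they yield an intermediate centre of mass. Scanning more stacks preserves the error.

Above all, image later. Continue for 60 minutes or more, until the ER has drained but Golgi signal remains, and see whether the peak moves onto TGN46. Inspect individual profiles too, since broadening suggests a mixture.

Then examine plateau samples by immunogold electron microscopy, counting label in each cisterna and in the tubulovesicular TGN. Enrichment at both ends exposes the misleading peak. Finally, test whether a soluble version bearing a furin site is secreted cleaved while remaining mostly intact in cells. This directly traces only that version, and furin also occurs beyond the TGN, so require agreement among the methods.

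Findings differ between laboratories and come largely from HeLa cells. Verify the pattern with your own cargo.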